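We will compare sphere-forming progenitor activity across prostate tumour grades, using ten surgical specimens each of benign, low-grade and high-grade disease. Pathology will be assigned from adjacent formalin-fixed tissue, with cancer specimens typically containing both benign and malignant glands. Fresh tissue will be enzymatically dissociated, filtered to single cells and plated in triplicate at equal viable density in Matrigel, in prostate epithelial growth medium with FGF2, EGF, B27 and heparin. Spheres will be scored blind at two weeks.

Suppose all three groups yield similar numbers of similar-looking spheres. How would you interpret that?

I'll start with which cells could be making the spheres. Benign prostate glands have a basal layer containing progenitors that grow well in serum-free prostate epithelial medium and Matrigel. Prostate adenocarcinoma lacks that layer and is luminal in character. Primary luminal tumour cells survive dissociation poorly and rarely expand in this kind of medium, which also has no added androgen. The cancer specimens contain benign glands, so every group supplies the cells this assay favours.

Could that benign contribution be large enough to explain everything? As a rough estimate, I'll plate 10,000 cells from a cancer specimen, with 10% being benign basal cells. If 1 to 5% of those form spheres, I get 10 to 50. Even 5,000 malignant cells, at an illustrative efficiency of 0.01 to 0.1%, would add only about one to five. Reaching a sphere of a few hundred cells takes about eight doublings in 14 days. Basal cells can manage that, whereas slowly cycling tumour cells would mostly stay below scoring size.

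I might expect fewer spheres as tumour replaces benign tissue. But equal viable density is set after digestion and filtering have selected for hardy cells, and a twofold difference in benign content could easily disappear into the variation between patients. Pathology on adjacent tissue can't tell me what survived and grew.

I would therefore read similar numbers of similar-looking spheres as most likely reflecting benign basal progenitors growing from all three groups. The result wouldn't show that malignant progenitor activity is independent of grade, because that activity probably went unmeasured. Before comparing grades, I'd test individual spheres for an alteration present in that patient's tumour, such as a TMPRSS2-ERG rearrangement by FISH, PTEN deletion or a known mutation. I expect them mostly to lack it and to express p63 and keratin 5, although staining alone wouldn't settle their origin. If so, the comparison needs enriched tumour cells and conditions shown to sustain them.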